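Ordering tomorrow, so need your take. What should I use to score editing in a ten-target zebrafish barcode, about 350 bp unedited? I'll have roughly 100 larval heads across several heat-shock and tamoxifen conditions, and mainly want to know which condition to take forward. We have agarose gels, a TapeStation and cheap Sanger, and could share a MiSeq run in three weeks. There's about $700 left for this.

Use the shared MiSeq run, with a gel now as an early look. Each head contains a mixture of alleles, so sequencing is the only option here that gives the fraction edited, the targets hit and the allele diversity. Gels and TapeStation miss small indels and can favor conditions that make large deletions, which erase information. Sanger traces become unreadable across ten mosaic targets.

- Order one pair of locus primers with Illumina adapter tails, a high-fidelity polymerase and cleanup beads. Borrow dual indexes if possible, or buy ten forward and ten reverse index primers for 100 combinations, adding a few for controls.
- Ask for 2 × 250 or 2 × 300 reads, because 2 × 150 won't span the array. Aim for 5,000 to 10,000 read pairs per head, or up to a million overall, and agree on indexes and PhiX with the run owner.
- Lyse heads individually and use about 25 locus cycles followed by 8 indexing cycles. Include uninduced siblings, a Cas9-negative sample and a water blank.
- Check products on a 2% gel, pool roughly evenly, and run just the pool on the TapeStation. Don't cut out the 350 bp band or clean up aggressively, since you would lose deletion alleles.

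I'd allow roughly $350 for primers and reagents and keep the rest for sequencing, but confirm your share of the run before ordering. If that is too tight, make three pools of heads per condition, which needs far fewer indexes.

Choose the condition with high editing, many distinct alleles, few array-spanning deletions and good survival, treating each head or pool as a replicate. Short alleles amplify preferentially, so read percentages are best used comparatively.

If three weeks is too long or the run falls through, send one pool per condition to a commercial Illumina amplicon service, often around $50 to $100 each.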